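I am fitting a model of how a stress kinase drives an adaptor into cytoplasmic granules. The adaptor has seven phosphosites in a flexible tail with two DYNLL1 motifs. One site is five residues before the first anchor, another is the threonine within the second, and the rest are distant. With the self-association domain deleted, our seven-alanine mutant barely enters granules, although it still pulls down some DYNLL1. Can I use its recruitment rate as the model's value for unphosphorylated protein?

Please hold off on fixing that parameter. Unphosphorylated adaptor still has its serine and threonine, whereas your mutant alters both strands that DYNLL1 is likely to hold. Those defects can accumulate, and without self-association the remaining binding may be insufficient. Your fit would then exaggerate the kinase's contribution.

First, restore the two sites, so that each anchor, at least five preceding residues and a few following ones are native. Leave the five distant alanines in place.

Next, make the serine substitution, the threonine substitution and their combination in otherwise normal tails. Keep the self-association deletion throughout. Quantify recruitment and binding against the parent and a version lacking both anchors.

Finally, measure binding with and without kinase activation, and compare purified, unphosphorylated normal and mutant tails. Pull-downs alone cannot prove a direct contact defect, but weaker binding by a purified mutant tail would show an effect independent of phosphate.

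If the five-alanine protein binds normally, use its rate to represent loss of those five phosphates. Leave the contribution of the other two unresolved in the model.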